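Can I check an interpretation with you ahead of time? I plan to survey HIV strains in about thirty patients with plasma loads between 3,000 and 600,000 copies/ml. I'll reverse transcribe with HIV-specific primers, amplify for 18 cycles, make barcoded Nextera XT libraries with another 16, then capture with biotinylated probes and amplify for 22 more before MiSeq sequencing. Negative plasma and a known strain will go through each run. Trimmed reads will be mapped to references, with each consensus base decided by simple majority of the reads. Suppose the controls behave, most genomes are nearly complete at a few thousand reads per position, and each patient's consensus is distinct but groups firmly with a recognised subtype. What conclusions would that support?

That would support saying you've recovered nearly complete consensus genomes of the patients' dominant strains, and that you can assign their subtypes and describe the distribution in this group.

My one hesitation would be the 56 PCR cycles, since many reads will be copies of the same molecules, especially at 3,000 copies/ml. Could that change the answer? Those copies still descend from the patient's virus. Uneven amplification might flip the call at a mixed site, or occasionally fix an early error where templates are scarce. But subtypes differ by roughly a tenth of their bases or more, which is many hundreds of positions, and a few scattered changes won't move a genome between them. Duplication would matter for estimating minor variant frequencies, because your depth overstates the number of independent templates, but you're calling a consensus.

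The clean negatives and distinct sequences argue against cross-contamination, and the known strain checks the workflow's accuracy. I'd be comfortable reporting the genomes and their subtype assignments.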